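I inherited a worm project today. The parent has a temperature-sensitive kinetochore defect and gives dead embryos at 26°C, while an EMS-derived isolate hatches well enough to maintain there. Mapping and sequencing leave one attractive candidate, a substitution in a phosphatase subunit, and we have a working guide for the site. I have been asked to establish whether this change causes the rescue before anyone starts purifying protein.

My first thought is to edit the parent and count larvae at 26°C. But the isolate passed selection with all its variants, and helpers can persist through outcrossing. Without them, my candidate could improve chromosome segregation and still leave almost every embryo dead. I need to look where the parent is only just failing.

I will make three edits: the candidate into the parent, the original base back into the isolate, and the candidate into wild type to reveal its own cost.

Meanwhile, I will take the parent down from 26°C in half-degree steps until some embryos hatch. This matters most, because one step could separate an apparently useless allele from an obvious suppressor. The evidence is too thin to predict which step, so I have to measure it.

Before scoring any edits, I will write down the series, probably 26, 25.5 and 25°C, extended if the parent's threshold is lower. Every strain, including the parent and isolate, goes at every temperature, and I will report everything. I will measure temperature at the plates and shift animals at the same stage for the same duration.

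For each mother, I will divide hatched embryos by embryos laid, then compare strains within a temperature. If the candidate is harmful alone, my baseline is the product of the single-mutant viabilities. For instance, 0.20 and 0.80 would predict 0.16 without interaction.

If reversion removes rescue, the isolate needs the candidate. If the recreated allele rescues only on cooler plates, it is a partial suppressor, and a stronger isolate suggests other contributors. I will reject it only if reversion does nothing and recreation fails near the threshold too. I will confirm any rescue in independent lines and image segregation directly.

Should the recreated strain already match the isolate at 26°C, I won't need the series to establish causality.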